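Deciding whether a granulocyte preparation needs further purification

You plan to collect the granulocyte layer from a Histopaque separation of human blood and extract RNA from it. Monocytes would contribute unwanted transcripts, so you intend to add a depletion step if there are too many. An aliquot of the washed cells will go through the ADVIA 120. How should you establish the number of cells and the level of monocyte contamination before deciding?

Neutrophils separated on Histopaque give a weaker peroxidase signal than they do in whole blood, and the ADVIA 120 uses that signal to distinguish them from monocytes. Some cross into the monocyte gate, even in an almost pure granulocyte preparation. The automated differential can therefore send you after contaminants that are really neutrophils. Myeloperoxidase release during isolation is the likely, though unproven, reason.

Proceed as follows.

1. If you want the donor's differential on record, run fresh whole blood before starting. That result describes the donor and cannot stand in for the preparation's composition.

2. Mix the washed suspension and record its total leukocyte count on the analyser. Exchanges between the two gates do not alter this figure.

3. Before lysing the cells for RNA, make a cytospin from the same suspension and apply a Pappenheim stain. This is the essential step, because it lets you recognise cells by nuclear shape and cytoplasm regardless of peroxidase activity. It is recommended from working experience with separated fractions, without a numerical comparison with the automated result behind it.

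4. Classify several hundred cells. Count more if the monocyte share is near your limit, because a percentage based on a handful of monocytes is imprecise.

5. Divide the monocytes seen by all leukocytes examined to obtain the contamination. Multiply any cell type's fraction by the analyser's total to obtain its concentration.

Do not try to repair the printout with a fixed correction, since the share of neutrophils that move is uncertain. The baso channel offers no substitute monocyte count either. Neutrophils keep their usual position there, but monocytes and lymphocytes fall together. Repeating the isolation more gently is also no assurance of a correct differential.

Add the depletion step only if the monocyte percentage on the slide exceeds your limit.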